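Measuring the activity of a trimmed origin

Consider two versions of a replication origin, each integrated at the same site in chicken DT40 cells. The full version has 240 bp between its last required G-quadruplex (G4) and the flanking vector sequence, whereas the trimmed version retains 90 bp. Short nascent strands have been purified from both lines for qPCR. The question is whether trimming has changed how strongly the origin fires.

Most people would first try one primer pair in the common flank. However, that amplicon sits 150 bp nearer the G4 after trimming, and because nascent strand abundance is peaked, position alone may inflate the signal about twofold. Instead, choose one G4-to-midpoint distance, D, and centre each amplicon D − L into the flank, where L is the intervening length. For D = 330 bp, this gives 90 bp for the full origin and 240 bp for the trimmed one. Calibrate both pairs on genomic DNA. The twofold estimate rests on little evidence, so check the profiles at additional matched distances.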